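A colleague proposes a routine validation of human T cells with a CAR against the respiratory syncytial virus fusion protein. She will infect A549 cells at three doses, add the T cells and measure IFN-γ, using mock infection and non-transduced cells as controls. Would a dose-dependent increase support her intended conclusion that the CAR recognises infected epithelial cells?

It would not suffice, because the fusion protein is also on virions. Murine cytomegalovirus particles alone activate mouse M11 CAR T cells in vitro, so she should check for the equivalent here. Her controls would be negative either way.

She should incubate specific-CAR, irrelevant-CAR and non-transduced cells for 24 hours with medium or graded purified virions, without targets. Until then, her IFN-γ reflects infected cells, free virus or both. She should base the recognition claim on surface fusion protein staining together with specific lysis of infected A549 cells.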